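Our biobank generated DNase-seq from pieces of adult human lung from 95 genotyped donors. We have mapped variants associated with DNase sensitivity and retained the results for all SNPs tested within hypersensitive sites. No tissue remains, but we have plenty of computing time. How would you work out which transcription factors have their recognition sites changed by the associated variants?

Run the motif disruption test within each lung cell type's open regions, drawing both associated variants and controls from those regions. DNase-seq of lung averages over epithelial, endothelial, stromal and immune cells. A factor working only in alveolar type 2 cells affects a small share of sites, and a lung-wide test dilutes it with unrelated variants and unused motif matches.

1. Download a single-cell ATAC atlas of adult lung. It only supplies coordinates of open chromatin, so you need no more tissue from your donors.
2. Derive a region set per cell type. For continuous states, use topic modeling, threshold the region probabilities and confirm that the regions are open in the expected cells. Drop batch topics and keep widely open regions as separate sets.
3. In each set, take your associated variants as foreground and tested, non-associated SNPs in that set as background. Take the most care here, because a lung-wide background would report the normal motif composition of alveolar enhancers as a genetic signal.
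4. Compute delta = score(more sensitive allele) − score(less sensitive allele). Begin with |delta| > 2 as altered, and check neighboring thresholds on your scoring scale.
5. Apply Fisher's exact test to associated/control by altered/unaltered. Adjust over all motif and set pairs, and merge redundant motifs. Look at counts before filtering, since a real hit may rest on a few dozen variants.
6. Total each motif's deltas over the set's associated variants. Positive sums point to opening and negative sums to closing.
7. Run the lung-wide test too, for broadly acting factors. Expect cell-type hits to have much more modest significance.
8. For each hit, check that the affected regions are preferentially open in cells expressing a candidate factor, then seek binding or perturbation evidence.

This approach has had little benchmarking, so judge what it adds against a covariate-matched pooled test on your own data.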